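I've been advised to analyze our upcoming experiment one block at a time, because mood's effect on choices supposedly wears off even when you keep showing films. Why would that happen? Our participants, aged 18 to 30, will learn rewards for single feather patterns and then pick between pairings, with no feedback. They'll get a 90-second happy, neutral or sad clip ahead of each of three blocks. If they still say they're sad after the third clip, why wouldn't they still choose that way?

The cause is unsettled, but the pattern is established in your kind of task. Ratings respond to every clip, while the effect on choices gets smaller block by block. Pooling all three costs roughly a third to a half of the starting effect.

One possibility is that novel pairings attract more attention, giving mood more influence early. Another is that repeating the same choices settles people into a fixed rule. If the second is right, squeezing more trials into block one would gain little, and fresh patterns or more people doing fewer trials would serve you better.

The analysis is the same under either explanation. Use mixed-effects logistic regression with group (happy 1, neutral 0, sad −1), block (0, 1, 2) and their interaction. Group gives the initial effect, and the interaction gives its change. Take your evidence of persistence from those choices.

That measures the fading without stopping it. Plot your pilot's choice differences by block, expecting them to fall. Then pilot concentrating the critical trials after the first clip, an untested remedy, against your even schedule. Adopt it if it helps, and otherwise try fresh feather patterns.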